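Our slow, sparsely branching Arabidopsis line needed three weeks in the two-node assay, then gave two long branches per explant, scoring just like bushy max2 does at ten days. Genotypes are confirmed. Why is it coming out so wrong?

My best bet is that your two branches grew one after the other. A winning branch inhibits the other while it is actively growing, but in some lines it stops early and the second catches up. Two branches growing in turn then give the same final score as two growing together in max2, even when competition is strong.

Photograph about twenty explants daily for the full three weeks alongside wild type and max2, and plot each bud separately. That should distinguish three possibilities:

1. If the second bud starts only as the first slows, that points to strong inhibition followed by release. Report how often this happens in each genotype, and the delay between buds. As a rough supplement, score all genotypes at the same leader length, chosen while it is still elongating.

2. If both sit still for ages and then grow together, the buds may have been too young, or the explants may have deteriorated. Sow this line earlier, match bud size at cutting and refresh the solution regularly. One-node explants will show whether it is just as slow without a competitor.

3. If healthy, matched buds grow together, competition may really be weak. The intact plant could still branch sparsely because of strong inhibition from the main apex, fewer nodes or signals from the roots, all of which the assay removes. Decapitate intact plants and count branches per node to follow that up.

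If you still have the explants, look at them now. Older siliques and a spent tip on one branch, with fresh flowers on the other, would support the first explanation.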